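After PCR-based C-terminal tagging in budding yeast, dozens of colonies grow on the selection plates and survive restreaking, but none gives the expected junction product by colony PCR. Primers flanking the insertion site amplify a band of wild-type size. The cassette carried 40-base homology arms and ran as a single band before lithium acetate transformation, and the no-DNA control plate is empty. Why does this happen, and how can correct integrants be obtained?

The wild-type band says that the locus is untouched, and the empty control says that selection works, so the marker is somewhere else. These are the likely explanations, in order.

1. Template plasmid may have carried over. If it has a CEN/ARS or 2-micron origin, amounts invisible on a gel transform far better than a cassette integrates. Grow a few colonies without selection and replica plate them, since marker loss indicates a plasmid. Use about 1 ng of template, digest with DpnI and gel purify. Standard pFA6a plasmids cannot replicate in yeast, so with those, start at the next cause.

2. The cassette may have recombined with longer homology elsewhere. An existing MX marker shares its TEF promoter and terminator with other MX cassettes, so check whether the strain has lost its old marker. Auxotrophic markers can likewise repair alleles such as trp1-1 or ura3-1. Use a heterologous marker with unrelated flanks, or a strain with a complete deletion.

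3. The arms may target poorly. Forty bases is near the practical minimum, and truncated oligos lose precisely that homology. Verify the design against your strain, then use purified primers with 60-base arms, or add 300 to 500 bases per side by fusion PCR.

4. The tag may be lethal, leaving only incorrect transformants. Suspect this for an essential protein with a functional C terminus. Tag one allele in a diploid and dissect tetrads, then try a longer linker or an N-terminal tag if tagged spores die.

For the next attempt, transform mid-log cells with 1 to 5 micrograms of cassette, heat shock for about 40 minutes at 42°C, and allow three to four hours in YPD before drug selection. Screen about 24 colonies, including small ones, at both junctions, then sequence the fusion and confirm it by western blot. If that fails, cut near the stop codon with Cas9, using a donor that destroys the guide site.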